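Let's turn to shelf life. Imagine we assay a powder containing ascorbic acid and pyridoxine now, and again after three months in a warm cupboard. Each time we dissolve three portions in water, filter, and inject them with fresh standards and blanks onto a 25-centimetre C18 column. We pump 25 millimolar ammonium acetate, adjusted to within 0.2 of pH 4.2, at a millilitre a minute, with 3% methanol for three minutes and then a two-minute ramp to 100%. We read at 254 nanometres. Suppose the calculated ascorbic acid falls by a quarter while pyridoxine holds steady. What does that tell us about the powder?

I notice first that pH 4.2 sits almost on ascorbic acid's first pKa, so an error of 0.2 either way moves it between roughly 40% and 60% ionised. Pyridoxine, with a pKa near 5, shifts somewhat less. Could that imitate a loss? Retention and absorbance may change a little between buffer batches, but the fresh standards run in the same buffer, so response changes cancel. Proton exchange is also too fast to split the peaks. The two compounds would have to merge, which is unlikely when ascorbic acid elutes early and pyridoxine appreciably later, and the steady pyridoxine result argues against it.

That early elution makes me wonder about polar degradation products hiding under the ascorbic acid peak. The first, dehydroascorbic acid, absorbs very little at 254 nm. Any later products that did overlap would add area in the aged sample, making me underestimate the loss.

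Then I consider oxidation after dissolving, since ascorbic acid is vulnerable in plain water, especially with trace metals. To explain the result, the second set of extracts would have to lose about a quarter more than the first, relative to their standards. That could happen with long, unequal waits, but is unlikely with prompt injection and the same handling. It would also tend to show as falling areas through the run.

So I would read this as a real loss of about a quarter of the ascorbic acid during storage, most likely through oxidation encouraged by warmth and any moisture. Steady pyridoxine argues against a general dilution error or simple weight gain from absorbed water. Ascorbic acid is the shelf-life-limiting ingredient of the two, and the powder would fail a typical limit of 90% of initial content within three months in that cupboard. Two time points do not establish the decay curve or the shelf life under cooler conditions.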